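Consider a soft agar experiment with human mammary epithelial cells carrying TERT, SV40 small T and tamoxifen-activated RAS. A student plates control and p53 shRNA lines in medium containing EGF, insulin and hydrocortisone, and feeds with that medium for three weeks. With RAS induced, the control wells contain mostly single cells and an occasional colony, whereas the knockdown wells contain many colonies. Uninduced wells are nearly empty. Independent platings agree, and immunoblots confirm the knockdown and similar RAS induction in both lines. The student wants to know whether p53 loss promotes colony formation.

Begin with the induced control, because it determines whether an increase can be seen. In this cell system, a constant supply of EGF, insulin and hydrocortisone sometimes lets p53-intact cells form so many colonies that knockdown seems to do nothing. The remedy in that event is to leave all three out for the first three days in agar, with RAS induced, and then restore them.

Here the induced controls rarely form colonies. Complete medium already separates the lines, so the student should keep the feeding schedule and analyze the existing plates.

Apply one colony size threshold to every well, preferably with the labels concealed. Divide the colony count by the number of cells seeded to obtain colony-forming efficiency. Average the technical wells within each plating, and compare the lines using independent platings as the replicates. Show the uninduced wells alongside them.

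The ordinary interpretation holds: p53 knockdown promotes RAS-dependent colony formation in complete medium. A second, independent shRNA would help exclude an off-target effect.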